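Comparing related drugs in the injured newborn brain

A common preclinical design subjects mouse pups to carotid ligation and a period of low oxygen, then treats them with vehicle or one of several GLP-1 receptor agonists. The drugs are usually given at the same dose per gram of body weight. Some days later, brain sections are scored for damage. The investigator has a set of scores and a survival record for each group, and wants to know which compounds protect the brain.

Equal doses need not be equally well tolerated. These drugs seldom cause hypoglycaemia in adults, yet in injured pups semaglutide can lower glucose within half an hour, keep it low for a day or longer, and kill at a dose where exendin-4 does not. Low glucose aggravates brain injury, so ranking by score alone may discard a protective drug.

Measure blood glucose in injured pups from every group before dosing and at 30 minutes, 2 hours and 24 hours. Report deaths and survivors' scores separately. Where glucose falls, give 2 mg/g orally and measure again to see whether more is needed. Titrate each drug separately, trying single semaglutide injections across roughly 0.1–0.5 µg/g, and seek protection with normal glucose and no excess deaths. Record temperatures after return to the dam, since cooling can inflate benefit.

The evidence is limited to one mouse strain, and masking is probable but unproven. To check it, run vehicle, the original dose and a lower dose, each with and without glucose. If glucose stays normal, examine exposure, timing and statistical power.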